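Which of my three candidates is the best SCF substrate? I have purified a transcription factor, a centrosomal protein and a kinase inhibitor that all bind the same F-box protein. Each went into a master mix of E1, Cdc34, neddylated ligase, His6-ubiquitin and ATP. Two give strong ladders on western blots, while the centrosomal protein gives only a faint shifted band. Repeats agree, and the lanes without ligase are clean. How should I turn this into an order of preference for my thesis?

Repeat the comparison with untagged ubiquitin before ranking anything. A His6 tag on ubiquitin can strongly suppress modification of one substrate while sparing another substrate of the same ligase. Your shared mix, repeats and controls would not expose that bias.

First, run the centrosomal protein and one strong candidate with equal concentrations of His6-tagged and untagged ubiquitin, keeping the E2 and everything else fixed. Adding Flag-ubiquitin helps separate a His6 effect from intolerance of tags generally.

- If only the centrosomal protein improves, your original comparison was biased.
- If both improve similarly, suspect a general problem with the tag or stock.
- If neither improves, examine E2 choice, folding, ligase binding and any priming modification.

Then obtain the ranking as follows.

1. Combine 0.2 µM substrate, 75 µM untagged ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated SCF and 5 mM Mg-ATP at 30°C. Include reactions without ligase.
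2. Stop aliquots in SDS sample buffer at about 0, 2, 5, 15, 45 and 90 minutes.
3. Test Cdc34 and UbcH5b separately, since their rates and products can differ. Slow UbcH5b reactions may need 1 µM E2 and 150 nM ligase.
4. Blot with antibodies against each substrate and measure the unmodified band, U, on an unsaturated exposure.
5. Calculate conversion as 1 − U(t)/U(0), and rank by the initial ligase-dependent rate under matched conditions. Ladder intensities cannot be compared between antibodies.

Your two ligase-dependent ladders still count as positives. The evidence for the tag effect is narrow and qualitative, so its frequency and size are unknown, and your paired reactions will tell you whether it applies here. If you need any tagged ubiquitin later, including Flag, validate it for every candidate. Regulation in cells will need separate evidence.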